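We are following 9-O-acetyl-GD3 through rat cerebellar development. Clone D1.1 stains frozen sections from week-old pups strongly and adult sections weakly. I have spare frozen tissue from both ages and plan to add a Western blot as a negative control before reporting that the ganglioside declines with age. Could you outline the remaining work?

Your negative control assumes that D1.1 binds only lipid, but it recognizes a glycan, and proteins can carry similar sugars. Their 9-O-acetyl sialic acid can survive SDS-PAGE and transfer. In pre-B acute lymphoblastic leukemia lysates, D1.1 detects numerous bands, including one near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Be prepared for bands, although that pattern rests mainly on one human line and rat brain may differ.

1. Lyse tissue from each age in 1% Triton X-100 at pH 7.4. Probe neighboring strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc reagent, which binds 9-O-acetyl sialic acid.

2. Capture glycoproteins on Cancer antennarius lectin in 50 mM calcium chloride and elute with 200 mM citrate. Blot input, flow-through and eluate. Many reactive proteins may stay unbound, so do not call them all O-acetylated.

3. Digest the eluate with sialidase. If it behaves like leukemia material, the 100 kDa band will vanish and nucleolin will move to about 75 kDa. A remaining D1.1 doublet could mean resistant sialic acids or binding independent of them. Clostridium perfringens sialidase favors α2,3 linkages and may be hindered by O-acetylation.

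4. Immunoprecipitate each candidate and blot with D1.1, using mass spectrometry for unknowns. Binding to precipitated nucleolin is established for clone M-T6004, but the D1.1 assignment is indirect.

5. Expose replicate strips to active 9-O-acetylesterase, inactive enzyme or buffer. Loss of Fc reagent binding only with active enzyme demonstrates O-acetylation. Test D1.1 separately, since its dependence on that modification is unproven for proteins.

Your sections cannot assign the decline to the ganglioside alone, because glycoproteins may also change with age. Base that claim on lipid extracts from both ages, prepared without alkali and analyzed by thin-layer immuno-overlay or mass spectrometry.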